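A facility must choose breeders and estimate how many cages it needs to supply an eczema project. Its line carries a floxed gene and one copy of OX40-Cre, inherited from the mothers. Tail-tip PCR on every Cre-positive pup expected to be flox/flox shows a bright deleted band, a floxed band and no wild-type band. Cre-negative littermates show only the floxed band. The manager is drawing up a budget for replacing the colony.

**1. What is the usual reading, and why does it fail?**

A bright deleted band normally suggests germline loss and prompts culling. However, OX40-Cre recombines in epidermis and hair follicles, which are plentiful in tail tips. Keratinocytes can supply the deleted band while deeper tissue supplies the floxed one. The clean Cre-negative littermates also argue against inheritance.

**2. What should be checked before money is committed?**

Genotype sorted B cells from prospective breeders, since the biopsy pattern is inferred and has not been formally validated. If they show only the floxed allele, keep the mice and cancel the replacement. Continue passing Cre through females, because male germline recombination is frequent.

**3. Which animals should the cage estimate include?**

It should include donors and Cre-negative, congenically marked recipients. The bred mice probably lack the gene in keratinocytes as well as T cells, which would confound an eczema readout. Budget for irradiation, transplantation of mutant or Cre-positive control marrow, and eight to twelve weeks of housing before chimerism testing and challenge.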